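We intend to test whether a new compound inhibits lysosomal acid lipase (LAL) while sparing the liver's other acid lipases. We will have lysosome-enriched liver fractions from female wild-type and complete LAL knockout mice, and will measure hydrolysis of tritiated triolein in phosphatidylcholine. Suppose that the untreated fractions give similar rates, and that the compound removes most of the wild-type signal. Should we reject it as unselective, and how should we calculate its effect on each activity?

Start from what a tube measures. After blank subtraction, the wild-type rate is W = L + N, where L comes from LAL and N from other lipases. The knockout rate, K, contains no LAL.

It is tempting to set N = K. Similar totals would then give L ≈ 0, and any strong inhibitor would appear to be hitting other enzymes. Yet on phosphatidylcholine (PC) alone, where W and K nearly match, the LAL inhibitor Lalistat 2 removes roughly three quarters of W and spares K. A selective compound can therefore remove most of the wild-type signal. Knockout fractions might contain extra non-LAL lipase, so estimate N within the wild-type sample.

1. Prepare 300 µM triolein with 10 µCi/ml tracer and 45 µM PC. Prepare a second batch with 45 µM PC/phosphatidylinositol (PI), 3:1 molar. Negatively charged PI favours LAL and reveals the difference between genotypes.
2. Sonicate each dried mixture in 100 mM sodium acetate, pH 4.5, and supplement it with 5% fatty-acid-free albumin.
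3. For each genotype and emulsion, set up vehicle, compound, 20 µM Lalistat 2, and compound plus Lalistat. Include 20 µM orlistat separately, which should leave almost no activity.
4. React 100 µl of substrate with 100 µl of sample (50 µg protein) for an hour at 37 °C, then extract and count the fatty acid. Blot for lysosomal markers too, as knockout fractions are less enriched.
5. Call the wild-type rates V for vehicle, C for compound, S for Lalistat and B for both. Then S estimates N, and V − S estimates L. With the compound present, these become B and C − B.

It follows that:

Fractional inhibition of LAL = 1 − (C − B)/(V − S)

Fractional inhibition of other lipases = 1 − B/S

Evaluate the first on PC/PI and the second on PC, across a range of compound concentrations. Keep the compound if it suppresses LAL at concentrations that spare both the Lalistat-resistant rate and the knockout rate.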